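How much does a broken mutant prove? Replacing all the aromatic residues in the disordered segments of the protein TDP43 stops droplet formation and impairs RNA splicing. Yet replacing only the phenylalanines stops droplets and largely spares splicing, because two tryptophans have a separate job. A broad alteration can make its target look indispensable.

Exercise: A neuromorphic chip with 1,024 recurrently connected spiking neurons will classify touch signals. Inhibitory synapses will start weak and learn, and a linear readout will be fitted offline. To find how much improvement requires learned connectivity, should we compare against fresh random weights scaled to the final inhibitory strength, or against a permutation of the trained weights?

Solution: Permutation, like wholesale substitution, may remove more than intended. Learned structure corresponds to the droplets, and stable firing to the tryptophans' other job. In simulations, permuting can leave strongly driven neurons short of inhibition, probably destabilising activity and inflating the credit given to connectivity. On a chip, this is a suspicion to check.

Choose the fresh weights, since a collapse after permutation cannot establish that learned connectivity was needed. Draw them from the starting distribution, scale inhibition to the trained excitation/inhibition balance, and disable learning. Confirm that firing rates, irregularity and correlations resemble the trained chip's, then refit the readout. If accuracy matches, balance suffices for this task.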